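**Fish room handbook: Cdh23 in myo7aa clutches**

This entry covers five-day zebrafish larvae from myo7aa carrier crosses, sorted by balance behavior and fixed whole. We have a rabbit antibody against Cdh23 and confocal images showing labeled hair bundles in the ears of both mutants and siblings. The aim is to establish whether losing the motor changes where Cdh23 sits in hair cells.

Amplify the stain to see the cell bodies. Conjugated secondaries can miss that pool even in wild type, hiding its loss.

1. Follow the primary with washing, postfixing, reblocking and biotinylated secondary (1:250, overnight, 4°C) to provide avidin-binding sites.
2. Wash, then attach enzyme using premixed avidin-biotin-peroxidase (1:100 each, azide-free, 25 minutes).
3. Wash, then deposit dye using fluorescent tyramide (1:50, 20 minutes).
4. Establish clear wild-type signal short of plateau, then develop all larvae identically for a qualitative comparison.
5. Include Cdh23-deficient and no-primary controls, because background also increases.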